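When a treatment is compared only with its absence, it collects credit for everything that similar material would do.

Tiny disks of lipid and protein can deliver a growth signal to cultured mouse blood progenitors. Loaded disks yield more cells than buffer does, apparently showing the signal's power. However, empty disks can also raise the count, for unknown reasons, so part of the gain belongs to the packaging.

Likewise, a compound may slightly raise a protein's melting temperature only when a certain domain is present, suggesting a binding pocket there. An ordinary detergent can reproduce the pattern, probably because exposed oily surfaces hold many molecules loosely. Both comparisons confuse a general effect with a particular one.

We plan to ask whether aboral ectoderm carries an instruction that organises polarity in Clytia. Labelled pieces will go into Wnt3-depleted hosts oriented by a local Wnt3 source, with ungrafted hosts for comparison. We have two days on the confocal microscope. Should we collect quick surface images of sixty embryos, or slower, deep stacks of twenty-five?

Here too, the proposed instruction arrives in a package that could act alone. The piece of tissue corresponds to the disk, and a new pole, like the melting shift, is a readout with more than one cause. An incompletely integrated graft can itself act as an aboral pole, orienting distant cells radially, probably through strain or altered adhesion. Surface images could thus appear to reveal an organiser where there is only poor healing.

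Choose the deep stacks, and include grafts of lateral ectoderm. Unlike a dose of disks or detergent, poor integration cannot be matched between samples, so every embryo needs inspection. Image cortical actin without compression and, before viewing basal bodies, flag protrusions, rosettes and smooth borders ringed by elongated cells. Record distance from the Wnt3 source, since proximity hides even the aboral-side reversal caused by core polarity knockdowns. Consider a pole evidence of an instruction only if it surrounds flush, unflagged grafts and is absent from matched controls.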